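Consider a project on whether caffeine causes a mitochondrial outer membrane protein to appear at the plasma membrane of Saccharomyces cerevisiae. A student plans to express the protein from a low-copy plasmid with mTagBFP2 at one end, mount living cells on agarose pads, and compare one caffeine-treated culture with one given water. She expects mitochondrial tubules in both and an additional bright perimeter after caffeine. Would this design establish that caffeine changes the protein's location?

Most people would count bright perimeters in the two samples and apply a significance test. This cannot establish the conclusion. Many mTagBFP2 fusions to internal organelle proteins can produce a plasma membrane ring in live budding yeast, and a given construct may show it in one experiment but not another. Even a large difference might have nothing to do with caffeine. The tag is the likely cause, although blue fluorescence from the wall, medium or mount could also be responsible.

A sound design has three additions. The untagged parent is imaged in blue during a session when rings are evident, with identical caffeine exposure, medium, pads and settings. A second fusion is made with GFP, preserving the promoter, linker, terminus and plasmid copy number. Finally, the two fusions are examined together, with and without caffeine, on several days, and each day's ring frequency is recorded separately, since one clean session proves little.

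A matching ring in the parent is treated as background, and one peculiar to the blue fusion as a probable tag artifact. The student should claim a change of location only if caffeine repeatedly raises surface GFP above the water control.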